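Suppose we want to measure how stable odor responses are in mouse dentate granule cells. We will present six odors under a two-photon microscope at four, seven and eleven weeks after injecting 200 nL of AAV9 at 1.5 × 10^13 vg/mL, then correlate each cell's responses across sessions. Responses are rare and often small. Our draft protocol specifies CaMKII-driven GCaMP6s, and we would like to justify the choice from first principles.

Replace GCaMP6s with GCaMP6f before injecting. Correlations across sessions measure natural stability only if the indicator leaves the circuit unchanged. Strongly expressed slow indicators make granule cells more excitable, weakening the hippocampus's input gate, and generalized seizures can follow, usually around weeks 6–8. Your middle session could therefore record disease as drift. Missing faint responses is the smaller error, and GCaMP6f seldom causes seizures.

Since expression drives the risk, use the least virus that works in an eleven-week implanted pilot. With little evidence available, confirm safety through 24–48 hours of EEG weekly.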